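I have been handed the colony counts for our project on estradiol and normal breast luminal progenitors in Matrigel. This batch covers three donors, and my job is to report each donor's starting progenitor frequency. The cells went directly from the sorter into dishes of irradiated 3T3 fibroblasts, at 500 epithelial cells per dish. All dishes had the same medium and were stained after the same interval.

I should divide each count by 500 and average the replicate dishes for each donor, as usual.

Fibroblasts cause trouble when they share the Matrigel during hormone treatment. There they push progenitor frequency up on their own, so an estradiol effect of about twofold can almost disappear. These cells came straight off the sorter, however. They have had no gel culture, and there is no vehicle baseline to inflate. Their feeders simply let progenitors form countable colonies, so nothing needs repeating or correcting.

My numbers will be the reference for the later hormone comparison, which belongs in gels holding 50,000 progenitors alone per well. Since other labs get mixed results, I will check then that vehicle cultures really hold these starting frequencies.

That will also be the time to measure PGR, GREB1, H19 and ESR1 at 24 hours, and perhaps on treatment day seven. I would expect PGR to rise, though I would not abandon cells over flat PGR and TFF1 alone. Today I can report the three frequencies.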